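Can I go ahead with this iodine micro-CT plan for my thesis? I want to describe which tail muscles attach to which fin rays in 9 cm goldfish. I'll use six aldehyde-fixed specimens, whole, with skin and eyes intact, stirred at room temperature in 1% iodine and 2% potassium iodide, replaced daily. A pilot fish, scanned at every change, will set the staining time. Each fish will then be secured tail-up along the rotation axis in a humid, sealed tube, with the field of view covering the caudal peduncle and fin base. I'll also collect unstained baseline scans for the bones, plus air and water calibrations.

The caudal peduncle of a 9 cm goldfish is only several millimetres thick, and it thins toward the fin base, while the trunk may be 15 to 20 mm across. Diffusion time rises roughly with the square of distance, so a region a third as thick should stain around nine times sooner. Skin and scales will slow entry, but the pilot includes that barrier. An understained trunk, or any distortion of the eyes, would lie centimetres outside the region you need.

The whole body does consume iodine, and a fish weighing roughly 10 to 20 grams could deplete a small bath. Stirring and daily replacement keep renewing the supply, however, and the pilot scans show directly when the tail has taken up enough. They also let you stop before prolonged exposure causes unnecessary shrinkage. Some shrinkage remains likely at this concentration and would matter for muscle volumes or fibre lengths, but it is unlikely to change which ray a muscle attaches to.

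A field of view 15 to 20 mm wide on a detector 1,000 to 2,000 pixels across gives voxels of around 10 to 20 micrometres. Ray bases and the main muscle slips are on the order of hundreds of micrometres, so each should span many voxels. The finest tendons may be faint, but six specimens give repeated chances to trace them, and the unstained scans identify bone where stained muscle approaches its brightness. Mounting the fish along the rotation axis keeps the X-ray path short and the thick trunk out of the way. Securing it in a sealed, humid tube deals with movement and with drying, which would otherwise be fastest in the thin fin.

Yes, go ahead with the plan as written.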